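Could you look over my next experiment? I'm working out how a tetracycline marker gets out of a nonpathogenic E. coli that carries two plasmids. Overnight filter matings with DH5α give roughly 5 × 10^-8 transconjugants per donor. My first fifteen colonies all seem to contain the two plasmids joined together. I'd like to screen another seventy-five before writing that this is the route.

Spend those seventy-five on three counterselectable recipients: twenty-five each from DH5α, HB101 and something outside K-12, using four donor cultures split among them. At your frequency, one host can make fusion look exclusive while another reveals transposition, even when both lack RecA. Not every lab sees this, so check by comparing replicons and digests between hosts.

Afterwards, transform each distinct product into a shared plasmid-free background and cross it into a common recipient and its original one. Much higher transfer points to a rare rearrangement followed by easy conjugation. No transfer suggests helper dependence.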